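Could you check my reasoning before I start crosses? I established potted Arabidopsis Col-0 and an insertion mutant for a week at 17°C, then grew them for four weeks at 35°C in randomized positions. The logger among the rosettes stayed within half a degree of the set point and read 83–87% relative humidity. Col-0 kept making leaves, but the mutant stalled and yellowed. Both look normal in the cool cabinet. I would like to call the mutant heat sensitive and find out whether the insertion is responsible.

Your interpretation is reasonable, and you can start the genetics.

Stalling during weeks above about 32°C can mislead when potted Arabidopsis is kept at an ordinary chamber humidity of around 60%. Even wild type may fail there, probably because its leaves lose water faster than its roots replace it. Your plants stayed above the recommended 80%, measured where they grew, and Col-0 continued producing leaves beside the mutant. There is no reason to change the conditions.

1. Quantify leaf number, rosette area and survival for both genotypes at both temperatures.
2. Repeat the experiment with independent seed batches, and test for an interaction between genotype and temperature.
3. Backcross to Col-0 and check whether sensitivity segregates with the insertion.
4. Test a second allele or a complemented line to tie the defect to the gene.

Raise the parents for your crosses in the cool cabinet, since 35°C is too hot for reliable seed production. Describe the line as heat sensitive during prolonged vegetative growth, and give the logged temperature and humidity.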